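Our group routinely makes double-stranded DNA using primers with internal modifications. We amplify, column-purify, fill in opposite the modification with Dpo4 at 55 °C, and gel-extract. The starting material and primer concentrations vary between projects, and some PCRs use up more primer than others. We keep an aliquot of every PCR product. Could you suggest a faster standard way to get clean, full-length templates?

Exonuclease I can do this for PCRs templated by oligonucleotides or purified linear DNA. Keep gel extraction for plasmid-templated reactions, because plasmid survives digestion.

Sort eligible batches by running your aliquots on denaturing PAGE with SYBR Gold.

- **If primers are visible or the batch is unchecked,** pass it through a column immediately after fill-in, then add ThermoPol to 1X.
- **If primers are undetectable,** digest in the cooled fill-in mixture.

This decision matters most. Dpo4 tolerates brief heating and keeps working at 37 °C, where primers pair more readily. Unless you remove it and the dNTPs, it can build primer dimers before the nuclease clears the primers, and those duplexes resist digestion.

Both branches then receive 0.5 µl Thermolabile Exonuclease I per 100 µl. Follow 4 minutes at 37 °C with a hold on ice and 1 minute at 80 °C. Bind to a column, wash twice, and recover in 10 mM Tris-HCl, pH 8.0.

The risk is poorly quantified and probably varies by primer pair. Validate each construct on native and denaturing gels, confirming that digestion introduces no smaller bands.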